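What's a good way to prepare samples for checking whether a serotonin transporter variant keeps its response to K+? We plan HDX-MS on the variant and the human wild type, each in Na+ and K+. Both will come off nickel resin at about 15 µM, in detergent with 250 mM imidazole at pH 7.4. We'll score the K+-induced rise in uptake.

Your score credits the whole difference between two states to the ion, although the stock brings other things along. If one state is more susceptible to any of them, that susceptibility gets scored too, however carefully you match concentrations.

For wild type, imidazole is such a substance. It boosts uptake in K+, including in transmembrane segment 10 and the segment 12/C-terminal region, and does little in Na+. The reason is unknown, as is your variant's sensitivity. A variant that merely responded less to imidazole could be reported as defective in its K+ response.

Giving all four samples the same carryover won't protect you, so take it out. Dialyse each protein into each ion buffer, keeping detergent and lipids identical, and test ligand binding before labeling. Then calculate K+ minus Na+ uptake for each protein, and compare variant with wild type using only those imidazole-free differences.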